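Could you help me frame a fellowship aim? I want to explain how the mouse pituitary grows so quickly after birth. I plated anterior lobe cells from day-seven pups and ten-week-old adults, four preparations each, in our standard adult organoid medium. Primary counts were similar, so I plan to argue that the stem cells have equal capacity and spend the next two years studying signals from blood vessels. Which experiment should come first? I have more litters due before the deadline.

Taking those counts at face value would build your fellowship on an equality that your medium probably created. The many supplements used for adult cells collectively restrain neonatal outgrowth. With fewer of them, pups can outproduce adults by tens of times, while adult yield barely moves.

Use the coming litters to settle this first. Add just RSPO1, EGF, SB202190 and cholera toxin to your supplemented base, at your normal concentrations. Plate at least three independent preparations per age in both this and the full medium, at 10,000 cells per dome, and count before passage. Base your claim on the reduced medium, and test the age-by-medium interaction with preparations matched. Make sure adult counts have not dropped, which would enlarge the gap artificially.

Because your aim concerns capacity per stem cell, also divide counts by the number of SOX2-positive cells seeded. If pups still lead, the aim should include the stem cells themselves. Support for this recipe comes from a single laboratory, so show both media in your preliminary figure.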